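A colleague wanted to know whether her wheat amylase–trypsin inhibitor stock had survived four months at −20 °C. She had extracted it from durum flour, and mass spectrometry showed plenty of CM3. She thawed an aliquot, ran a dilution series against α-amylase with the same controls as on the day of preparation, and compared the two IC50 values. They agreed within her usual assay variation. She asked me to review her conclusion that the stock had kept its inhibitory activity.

This stock came from flour, so it contains native inhibitors. The choice of enzyme becomes a concern with single recombinant subunits, which can be inactive against both α-amylase and trypsin even when fresh. That applies to CM3 from human cells and to 0.19, CM1 and CM3 from Pichia, and for human-cell CM3 the best-supported target is α-glucosidase. Her native extract inhibited amylase from the first day, giving her a valid baseline. She should keep her assay and report activity remaining as 100 × IC50(fresh) / IC50(stored). Her conclusion stands.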